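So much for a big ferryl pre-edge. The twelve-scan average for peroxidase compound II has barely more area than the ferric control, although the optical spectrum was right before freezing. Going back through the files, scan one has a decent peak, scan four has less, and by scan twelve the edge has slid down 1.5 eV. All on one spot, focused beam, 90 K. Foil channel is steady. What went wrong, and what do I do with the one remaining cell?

The beam almost certainly photoreduced your ferryl. A fading pre-edge and a falling edge against a steady foil are the classic signs, and 90 K doesn't stop radiolytic electrons from reaching the iron. Your average largely reflects reduced product, and even scan one may be partly damaged.

Keep the last cell in liquid nitrogen until you can spread the dose over many fresh spots:

1. Plot edge position and pre-edge area against exposure for the existing scans to get a rough damage rate.
2. Rehearse on unexposed parts of the used cell, if it has stayed frozen. Park on the rising edge and watch the fluorescence climb with time, then choose an exposure giving no more than about 0.1 to 0.2 eV of shift. Those areas may also provide good data.
3. Use a helium cryostat at 10 to 20 K if possible, which slows reduction but won't prevent it. Defocus, attenuate as needed, and recheck the exposure limit under the final conditions.
4. Map a grid on the good cell, with spots about two beam widths apart. Align on a sacrificial corner and close the shutter during moves.
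5. Take one short scan per spot, concentrating on roughly 7105 to 7140 eV with 0.2 eV steps through the pre-edge and sparse points on either side for normalization. Start with a minute or two, or less if your damage test requires it.
6. Repeat the scan at a few spots to confirm that nothing changes, and average only first scans. Measure the ferric control with the same optics, and fit both with the same background.

If the beamline has an in situ optical spectrometer, check the compound II bands before and after exposure, since that also tests whether it survived freezing.

Should the signal be too weak, take several quick scans per spot, average by scan number and extrapolate to zero dose. Skip EXAFS unless fresh area remains once the pre-edge is secure.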